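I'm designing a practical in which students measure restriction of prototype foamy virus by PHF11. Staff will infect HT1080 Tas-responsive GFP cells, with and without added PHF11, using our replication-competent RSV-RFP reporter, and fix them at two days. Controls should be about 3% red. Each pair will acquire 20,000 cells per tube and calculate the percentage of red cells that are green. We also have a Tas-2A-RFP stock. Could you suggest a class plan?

Give the class both viruses, and have staff acquire the largest sample in advance. Only about a tenth of RSV-marked control cells will be green. Your tubes would yield around 60 double positives without PHF11 and just two with it.

1. Rehearse once, adding 10 μM raltegravir at 24 hours to stop spread. Note each tube's red fraction, f, and green share of red cells, p.
2. Set acquisition to 100/(f × p) cells, giving 100 double positives and at most about 10% relative error on p. Expect to need roughly 35,000 cells for the RSV control and a million with PHF11, where f is near 0.01 and p is too.
3. Have students calculate p and red titer for all four tubes. Titer is f × cells at infection ÷ volume of undiluted stock.
4. Ask where restriction appears. The linked virus should lose about tenfold in titer while most red cells remain green. The RSV virus should lose about threefold in titer and tenfold in share.

Require both numbers for each reporter in the write-up.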